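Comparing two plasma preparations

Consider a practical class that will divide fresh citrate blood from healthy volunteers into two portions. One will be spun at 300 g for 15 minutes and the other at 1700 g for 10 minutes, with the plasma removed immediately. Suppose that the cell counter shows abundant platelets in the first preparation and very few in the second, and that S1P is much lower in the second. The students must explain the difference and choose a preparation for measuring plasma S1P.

The straightforward interpretation is correct. A 300 g spin leaves platelets suspended, and the plasma reads much higher in S1P as a result. The faster spin removes most of them, so the reading falls.

More centrifugation does not always have this effect. When a moderate spin is compared with 2000 g or more for 20 minutes, the harder treatment can raise S1P slightly. Outcomes of that comparison differ among laboratories, and it is settled locally with platelet counts and divided samples.

Neither class preparation reaches that range. The comparison runs from platelet-rich plasma to moderately spun plasma, and the counts already show that the moderate spin has done its job. No further centrifugation or control is needed to interpret it.

The students should correct both sets of values for the 10% citrate dilution, tabulate each volunteer's pair, and attribute the higher readings to retained platelets. For plasma S1P, they should use the immediate 1700 g spin for 10 minutes and store the separated plasma at −80 °C.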